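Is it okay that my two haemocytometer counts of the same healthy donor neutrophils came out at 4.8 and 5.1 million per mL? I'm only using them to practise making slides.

Yes, that's good agreement. Your counts differ by about 6%, and counting 100 to 200 cells carries a random error of roughly 7 to 10% anyway. Call it 5 million per mL and carry on.

If you're making cytospins, these are good starting points:

- Dilute 1 in 10 in PBS with about 1% BSA, since protein helps keep the cells intact.
- Load 100 µL, or about 50,000 cells, mixing gently before each slide because they settle quickly.
- Spin at around 500 rpm for 5 minutes, then air dry fully before staining.

Make the slides within a few hours of isolation, as ageing neutrophils lose their nuclear lobes. Check the first one before doing the rest, and halve the load if the cells overlap.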